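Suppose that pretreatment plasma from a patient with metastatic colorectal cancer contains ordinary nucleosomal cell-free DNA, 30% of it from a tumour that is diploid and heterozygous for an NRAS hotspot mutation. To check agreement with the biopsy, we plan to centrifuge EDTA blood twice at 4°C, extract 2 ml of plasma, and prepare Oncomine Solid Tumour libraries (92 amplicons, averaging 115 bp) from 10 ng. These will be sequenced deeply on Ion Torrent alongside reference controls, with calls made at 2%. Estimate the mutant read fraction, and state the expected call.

I start with the allele count: tumour supplies 30% of the DNA, and half of its NRAS copies are mutant, giving 15%. If this sample came back falsely negative while the reference controls passed, I would look for something that affects plasma but spares clean reference DNA.

Fragmentation is the obvious candidate, because a template must contain both primer sites. For randomly positioned 167 bp fragments and a 115 bp amplicon, the usable share is roughly (167 − 115)/167, or 30%. Ten nanograms contains about 3,000 haploid genomes, leaving around 900 usable copies, of which about 140 are mutant. Wild-type molecules are lost too, so the fraction is largely preserved. Even if the NRAS amplicon were longer than average and only a tenth of the copies amplified, I would still have about 45 mutant templates.

Tumour fragments do tend to be somewhat shorter. If they were all 145 bp, their usable share would be about 21%, and the mutant fraction would fall to roughly 11%. To get below 2%, tumour DNA would have to amplify about ten times less efficiently than normal DNA, which I don't expect for ordinary nucleosomal fragments at this amplicon size.

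The other step the controls cannot see is leukocyte lysis before centrifugation, which adds long wild-type DNA. That would have to raise the amplifiable background more than sevenfold. Prolonged storage of whole blood could do it, but promptly processed, double-spun EDTA plasma is very unlikely to, and the stated composition gives no sign of such contamination.

I therefore expect about 15% mutant reads, possibly a few points lower through size bias, or roughly 300 reads in every 2,000. That is comfortably above the 2% threshold, so the expected call is NRAS mutation positive, in agreement with a biopsy carrying the same hotspot.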